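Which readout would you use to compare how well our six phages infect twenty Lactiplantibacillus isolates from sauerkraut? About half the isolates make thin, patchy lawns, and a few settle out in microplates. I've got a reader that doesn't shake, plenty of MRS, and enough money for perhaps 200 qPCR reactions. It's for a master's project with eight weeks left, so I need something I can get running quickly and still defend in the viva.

I'd measure phage multiplication in broth, then titre on each phage's usual propagation host. That needs just one good lawn per phage, is unaffected by settling as a readout, and demonstrates productive infection, which is easy to defend.

Grow the isolates in MRS with 10 mM calcium chloride at 30 °C, dilute to an OD600 of about 0.05, and add roughly 10^5 PFU/ml in microplates. Sample at the start, at about 6 hours and after overnight incubation. Spin down the cells and spot tenfold dilutions promptly, since acidified MRS can inactivate phage. Include the propagation host, phage without cells and each isolate without phage, the last to catch prophages and bacteriocins.

Report the log10 increase over the cell-free control, setting a threshold such as tenfold beforehand. Spend a week piloting a few pairs and choosing one sampling time, then run all 120 on three separate days, which is manageable with a multichannel pipette.

For supporting evidence of killing, take endpoint OD readings after resuspending by pipette, and add efficiency of plating for isolates with good lawns and countable plaques. If a pair gives only a cloudy zone, go by the broth result, since a phage can multiply without spreading well enough to form plaques. If a propagation host itself plates badly, try a heavier inoculum in 0.4% agarose. Keep the qPCR for ambiguous pairs or a phage you can't titre, because 200 reactions won't cover the panel with replicates.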